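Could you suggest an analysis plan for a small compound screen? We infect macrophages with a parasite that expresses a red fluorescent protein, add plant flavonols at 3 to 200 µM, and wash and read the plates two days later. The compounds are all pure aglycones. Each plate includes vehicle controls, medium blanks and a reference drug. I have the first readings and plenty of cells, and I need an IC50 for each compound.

Ordinarily you would subtract the blank, normalize to vehicle and fit a curve, but that treats all red light as parasites. At tens of micromolar, flavonol aglycones in macrophages can add background that survives washing and blank subtraction, making active compounds look weak. Get these IC50s by counting.

1. Infect and treat chamber slides alongside fresh plates.
2. Fix, stain with Giemsa, and count parasites in 200–500 macrophages per culture under oil immersion.
3. Multiply the percentage of cells infected by the mean parasites per infected cell to get an infection index.
4. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit the IC50 by nonlinear regression.

To learn which plate readings are usable, read washed, uninfected macrophages treated at every dose. Reject doses where their background exceeds vehicle variation or where infected wells brighten with dose. Your reference drug should give similar answers by both readouts, although that cannot clear the flavonols. Finally, measure macrophage toxicity over the same two days and report CC50/IC50, since host damage can also reduce parasite numbers.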